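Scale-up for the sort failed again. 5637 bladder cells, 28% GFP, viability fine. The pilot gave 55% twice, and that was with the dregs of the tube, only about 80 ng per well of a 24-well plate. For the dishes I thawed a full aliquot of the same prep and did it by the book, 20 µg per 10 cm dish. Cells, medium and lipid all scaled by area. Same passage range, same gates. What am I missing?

My best bet is too much DNA. A 10 cm dish has about 30 times the area of a 24-well well, so your 80 ng pilot scales to roughly 2.4 µg. At 20 µg, with lipid scaled by area, you have about eight times more DNA per cell and per microlitre of lipid. That can make poorly charged complexes that enter cells badly. If 5637 cells sense DNA strongly, the excess may also provoke an interferon response that suppresses expression. Either fits lower GFP with good viability.

Go back to 2.4 µg per dish with 30 times the pilot's lipid, and scale the complexing volume likewise. Don't top up with carrier DNA, which could bring back either problem. Before booking another sort, test the new aliquot in a 24-well plate at 40, 80, 160 and 670 ng with the pilot's lipid volume, alongside one 2.4 µg dish. The top dose mimics your failed dishes, and the range covers any error in the estimate for those dregs.

If 80 ng works and 670 ng doesn't, you have your answer. If all the wells are poor, recheck the aliquot's concentration and run it on a gel. If only the dish lags, make the complexes in several small tubes, add them dropwise, and rock rather than swirl, both then and at seeding.

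Should the sort be urgent, 28% is quite sortable, so doubling the number of dishes would give you the yield you planned.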